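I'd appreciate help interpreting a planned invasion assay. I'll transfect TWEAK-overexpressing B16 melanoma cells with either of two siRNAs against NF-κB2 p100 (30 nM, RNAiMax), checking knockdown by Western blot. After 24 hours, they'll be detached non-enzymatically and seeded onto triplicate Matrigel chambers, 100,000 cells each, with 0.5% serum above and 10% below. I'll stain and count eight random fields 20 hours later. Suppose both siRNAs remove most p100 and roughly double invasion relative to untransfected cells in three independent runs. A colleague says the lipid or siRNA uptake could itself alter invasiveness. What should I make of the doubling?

Your colleague has identified something the design doesn't measure. Two different sequences make a sequence-specific off-target effect unlikely, but both share lipid and RNA exposure that the untransfected cells lack.

To explain your result, though, delivery alone would have to double invasion in all three runs. RNAiMax with 30 nM siRNA is a routine, fairly mild treatment, and its usual side effects, toxicity and slower growth, would reduce the number of cells crossing. Innate sensing of RNA can alter motility, but standard short duplexes generally trigger it weakly in non-immune cells. You also reseed equal numbers a day after transfection, and 20 hours is too short for a modest growth difference to double the count. A small shift from delivery is plausible, but a consistent twofold rise is much less so. A non-targeting siRNA at 30 nM would measure that shift and is the baseline to use for publication.

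I would read the doubling as most likely caused by the knockdown, meaning that p100, or its product p52, restrains invasion in these TWEAK-overexpressing cells.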